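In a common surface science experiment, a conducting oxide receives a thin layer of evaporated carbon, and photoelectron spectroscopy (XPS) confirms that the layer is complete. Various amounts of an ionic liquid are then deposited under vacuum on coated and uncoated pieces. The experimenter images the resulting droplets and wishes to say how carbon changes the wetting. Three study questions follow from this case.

Recheck the carbon after deposition, and interpret wetting only at doses that leave it intact.

**1. Why is the original spectrum insufficient?**

The liquid can shift or lift the coating after the spectrum is recorded. Some droplets then rest on oxide, which probably makes the two surfaces seem too alike. The size of this error is unknown, and repeats would share it.

**2. How would you recognize a failed coating?**

View pinholes and the spaces between droplets by SEM at 20,000–100,000×, against undosed references. Oxide grains, withdrawn carbon, and minute droplets beside large ones are warning signs. AFM steps matching the coating thickness strengthen the case. A missing oxide signal in XPS settles nothing, since liquid can hide it.

**3. Which samples should be compared?**

Use coated and separate uncoated pieces at an equal dose below the first damage, away from coating edges. Try 50–100 monolayers. Expect 20 nm of carbon on indium tin oxide to open by around 200, or 100 with some liquids. These limits are rough, so establish yours from images.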